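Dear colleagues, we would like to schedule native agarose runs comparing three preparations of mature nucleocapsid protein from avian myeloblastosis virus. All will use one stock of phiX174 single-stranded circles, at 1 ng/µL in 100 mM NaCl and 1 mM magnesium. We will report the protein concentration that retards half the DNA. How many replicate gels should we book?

Variation between DNA batches would be the customary concern, but your single stock removes it. The number of gels depends more on your endpoint, which assumes that a large, deformable molecule slows when occupied. Small basic proteins can cinch such molecules into faster particles, with slowing appearing only once the particles coalesce. If yours does so, you would be replicating an aggregation threshold and overstating the concentration needed for binding.

We cannot be sure for the avian protein. However, HIV-1 NCp7 near saturation compacts dilute circles in magnesium so that they outpace free DNA. Its smears and well signal are separate aggregation products, increased by concentration, excess protein, linear strands and low salt or magnesium.

Please book one overnight pilot on a 25 cm gel first. Titrate from zero to 750 nM, sampling closely at 300–375 nM, and repeat smeared points with both partners diluted. If a faster band appears, make mobility gain your endpoint, and set the replicate number from its variability.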